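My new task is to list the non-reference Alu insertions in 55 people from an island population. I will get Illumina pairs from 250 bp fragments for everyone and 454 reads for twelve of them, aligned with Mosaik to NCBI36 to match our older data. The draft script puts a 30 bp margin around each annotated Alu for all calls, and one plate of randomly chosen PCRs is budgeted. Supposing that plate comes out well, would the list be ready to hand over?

A good plate wouldn't settle it, because random picks easily overlook a rare group. Human Alu calls beside 7SL RNA genes and their copies are often false. That is known only from PCR of gene-disrupting calls without matched controls, but I'll act on it. Pairs next to reference Alus also masquerade as insertions, going by how the alignments look rather than by error rates, so 30 bp is too little. I'll set the Alu margin to our 250 bp fragment length for pairs, remove it for the 454 split reads, and delete all candidates within 200 bp of annotated 7SL.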